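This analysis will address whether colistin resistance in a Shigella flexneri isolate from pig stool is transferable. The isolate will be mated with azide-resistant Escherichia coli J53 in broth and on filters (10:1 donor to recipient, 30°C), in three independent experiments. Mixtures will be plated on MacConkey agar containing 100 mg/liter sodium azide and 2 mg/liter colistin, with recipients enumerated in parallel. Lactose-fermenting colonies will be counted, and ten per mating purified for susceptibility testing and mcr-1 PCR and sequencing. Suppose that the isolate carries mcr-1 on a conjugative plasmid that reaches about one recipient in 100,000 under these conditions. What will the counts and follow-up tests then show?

Let's imagine that we end up with convincing plates but a wrong transfer frequency, and trace back how that could happen. The parallel recipient count tells us how much J53 was present, but not what grew on the double selection. The donor already resists colistin and starts in tenfold excess, so a single mutation to azide resistance would let it through.

How big is that problem? At a rough mutant frequency of one in ten million to one in a billion, ten donors per recipient give us at most about one mutant per million recipients. That is a tenth of the true transfer frequency, and probably much less. More decisively, S. flexneri doesn't ferment lactose, so its mutants form pale colonies, while J53 forms red ones. We count only the red colonies, and purification separates them from any donor cells carried along. Azide resistance alone therefore can't put a donor into our count.

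We should also consider the reverse, in which J53 survives colistin without the plasmid, since 2 mg/liter is modest selection and a heavy inoculum can weaken it. But J53 is normally inhibited well below that concentration, and stable resistant mutants should be far rarer than one in 100,000. Any breakthrough large enough to distort the count would also show up among our ten purified colonies as isolates lacking mcr-1.

So we should get the expected result. If a mating contains roughly 10⁸ recipients per milliliter, we will see around 100 red colonies per 0.1 ml plated, giving about 10⁻⁵ transconjugants per recipient, with some difference between broth and filters. All or nearly all purified colonies should carry mcr-1 with the donor's sequence, and their colistin MICs should rise to roughly 4 to 8 mg/liter, from about 0.5 or less in J53. We would correctly conclude that the resistance is transferable.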